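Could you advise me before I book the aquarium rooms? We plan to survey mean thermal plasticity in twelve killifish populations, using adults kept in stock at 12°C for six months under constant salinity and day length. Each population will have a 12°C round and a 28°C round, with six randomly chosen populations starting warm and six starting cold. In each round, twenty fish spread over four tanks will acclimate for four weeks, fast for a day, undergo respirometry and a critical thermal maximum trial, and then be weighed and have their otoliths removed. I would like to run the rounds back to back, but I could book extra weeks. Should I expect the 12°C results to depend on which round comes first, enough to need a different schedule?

Order would matter most obviously if fish tested at 12°C had already experienced 28°C and a critical thermal maximum trial, since warm acclimation and heat injury can linger. However, each round ends with otolith removal, which is lethal. The second round must therefore use different fish, drawn from your 12°C stock, and no individual can carry anything over.

Could the tanks carry an effect instead? Water and equipment cool quickly relative to a four-week acclimation. Biofilters can lag after a temperature change, but that is a matter of routine water quality management, and fish at 12°C also eat and excrete less. It gives little reason to book empty weeks.

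Could the later fish differ simply through waiting? They will be a month or so older, but they are adults already held for six months at the same temperature, salinity and day length, so substantial drift is unlikely. An internal seasonal rhythm could persist, but randomly assigning six populations to each order keeps a shared time trend from biasing the overall mean plasticity. It could add a little noise to individual population estimates, which a longer interval would tend to increase.

Nor is four weeks too short for the cold groups, because they are staying at the temperature they have known for half a year. Removing the first batch could leave a less crowded or less catchable stock, but extra weeks would not correct that, and ordinary random allocation deals with catchability.

Book the rounds back to back, as you planned. I expect no practically important dependence of the 12°C results on order, and I am confident that a recovery interval would buy you nothing.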